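When does finding something at a site mean that it belongs there? Bacteria that have simply settled in a flow chamber take up stain alongside those anchored to the glass. Unless you flush them away, you score them as biofilm and overrate a poorly sticking strain.

Or try listing the bacteria on an ant's surface by extracting the entire ant. Close relatives from the gut can join your list, and you may award surface partners to species that lack them. Neither measurement distinguishes the compartment you named from the one next door.

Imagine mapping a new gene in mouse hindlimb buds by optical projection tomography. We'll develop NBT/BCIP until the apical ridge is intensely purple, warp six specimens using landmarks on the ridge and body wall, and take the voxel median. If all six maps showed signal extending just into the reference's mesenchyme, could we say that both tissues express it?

Notice that we're giving a signal an address right beside its strongest source. The ridge could be supplying our mesenchymal signal, as the gut supplies those supposed surface bacteria. Heavy stain erases the ridge's autofluorescent outline, and its signal is known to map inward, however plausible an outward gap sounds. Weak landmarks and limited resolution probably share the blame. Six agreeing maps prove little, since a median preserves any error common to all.

So mesenchymal expression remains unproven. Inspect the unwarped scans, and remap using fluorescent tyramide on embryos fixed without glutaraldehyde. Expect reduced spread, but no dependable separation of touching layers. Because some genes really do occupy both, cut sections and look for labelled cells beneath the epithelium.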